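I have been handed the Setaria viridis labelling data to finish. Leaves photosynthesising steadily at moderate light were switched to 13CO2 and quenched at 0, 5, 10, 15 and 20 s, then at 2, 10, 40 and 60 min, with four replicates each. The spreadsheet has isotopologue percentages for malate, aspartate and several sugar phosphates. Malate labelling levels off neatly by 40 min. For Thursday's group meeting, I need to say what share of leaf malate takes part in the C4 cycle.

These curves arise as label enters malate that is probably split three ways. The C4 pool labels in seconds, other malate labels over minutes, and stored malate barely labels. By 40 min the first two are counted together, so 100 minus the final unlabelled percentage (m0) only gives me an upper bound.

I need a clock for the fast pool. Aspartate should serve, since it comes from the same oxaloacetate and is nearly all active. First I'll confirm that its m0 falls in one phase, to below 10–20% by two minutes.

Then I'll plot malate m0 (%) against aspartate m0 (%), one point per sample, and fit y = a + bx to the 0–20 s samples only. Later points would let slow malate back in. The intercept is what remains unlabelled at complete aspartate labelling, so I'll report 100 − a, with its confidence interval.

This will run low if active malate turns over more slowly than aspartate. Evidence across labs is mixed, and the plateau may be only slightly high, so I'll calculate both for Thursday.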